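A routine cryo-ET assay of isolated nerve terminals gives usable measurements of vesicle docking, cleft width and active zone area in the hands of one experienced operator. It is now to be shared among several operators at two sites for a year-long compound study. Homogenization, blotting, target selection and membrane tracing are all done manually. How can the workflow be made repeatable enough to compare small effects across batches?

Make every batch its own comparison. Split each preparation into vehicle and compound aliquots, randomize freezing order, and blind everyone through analysis. Most operator and site differences then cancel.

Next, constrain the manual steps, starting with selection and tracing, where judgment enters directly. Choose targets randomly from all terminals meeting written criteria. Use one fixed segmentation model, such as MemBrain-seg, with logged corrections and scripted definitions of docking, cleft width and active zone boundaries.

Before measuring, classify each postsynaptic side as a sealed compartment, an open patch or uncertain. Excitatory clefts can be wider with open patches, so a shifting mixture can mimic a compound effect. Report the classes separately, using sealed terminals as the internal control. The widening may depend on protocol, so check it within your own preparations.

Use a motorized homogenizer with fixed clearance, speed and stroke count, and an automated plunger with fixed humidity and protein concentration. Match ice thickness between sites, since blot settings transfer poorly. Also fix the time from dissection to freezing, match dose and defocus, and calibrate both microscopes' pixel sizes.

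Before starting, have all operators process shared material on at least three days, exchange grids between sites, and analyze identical tomograms. This separates preparation, imaging and analysis variance, showing where to spend effort. Size the study from the variability of paired differences, counting independent preparations as your replicates.

Freeze a large set of reference grids now, image some monthly, and chart the results against preset limits. Include a periodic positive control, such as stimulation that depletes docked vesicles. If the sites still disagree on its effect, centralize preparation and freezing, then ship grids.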